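Antibody screens are used to pick out well-processed HIV envelope proteins for vaccine research. A good candidate can score poorly when one of its sugar chains blocks the antibody's approach, so expression has to be measured at other sites. The wider problem is that sorting things by signal also sorts them by exposure.

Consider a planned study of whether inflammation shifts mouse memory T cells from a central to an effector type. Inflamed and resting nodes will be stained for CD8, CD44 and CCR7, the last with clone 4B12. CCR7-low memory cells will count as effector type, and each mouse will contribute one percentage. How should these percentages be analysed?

The classification turns on one epitope, whose exposure may vary with treatment. Obstruction pushes positives below a threshold, and no statistical test can undo that. With chemokine in place of the sugar, central memory cells from inflamed nodes could be scored as effectors, creating a shift.

Bound chemokine, notably CCL19, can make surface CCR7 invisible to 4B12. As experience varies between laboratories, the analysis should test for this, using two percentages per mouse. The obstruction here is removable, so the same antibody will serve. Before staining, mock-wash one cold aliquot and strip another in ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds. Neutralize at once and wash twice. Provided that viability and control staining hold up, a shift that vanishes after stripping should be reported as consistent with receptor occupancy.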